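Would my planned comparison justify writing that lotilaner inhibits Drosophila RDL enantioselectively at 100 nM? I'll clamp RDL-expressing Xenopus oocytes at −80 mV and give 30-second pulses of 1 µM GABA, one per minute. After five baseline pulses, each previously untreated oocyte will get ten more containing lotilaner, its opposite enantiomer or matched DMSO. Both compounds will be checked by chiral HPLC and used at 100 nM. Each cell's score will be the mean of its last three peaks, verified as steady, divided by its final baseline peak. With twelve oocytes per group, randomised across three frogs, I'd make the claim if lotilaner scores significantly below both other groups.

A 1 µM GABA pulse sits low on the RDL activation curve, so modest drift in sensitivity could change the peaks appreciably over fifteen minutes. Thirty seconds of washing might also leave some desensitisation, and repeated currents at −80 mV could shift the chloride gradient. Any of these could resemble inhibition in a single cell. However, the DMSO group receives the same pulse train, each cell is normalised to itself, and randomisation across frogs keeps batch differences from lining up with treatment. Noise in the final baseline peak would widen the scatter without favouring lotilaner.

Slow onset is a more plausible route to a misleading result. Lotilaner is lipophilic, and block may build over successive applications, so an early reading could confuse different rates of action with different final effects. Scoring the last three of ten pulses and verifying that they are steady addresses this. Poor reversibility cannot carry one treatment into the next within a cell, because every oocyte is previously untreated. Residue in the tubing would tend to inhibit the comparison groups and shrink the difference.

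The compounds themselves offer little room for a false positive. Enantiomers have the same solubility and the same tendency to stick to ordinary plastic, so unequal delivery is unlikely. Chiral HPLC covers contamination of one with the other, which would again narrow the gap. If the opposite enantiomer potentiated the current, the two could differ without lotilaner inhibiting anything, but you also require lotilaner to fall below DMSO.

A single concentration cannot give a potency ratio or show that the opposite enantiomer is inactive, and your sentence asserts neither. It needs inhibition relative to vehicle and a direct difference between enantiomers, and you are testing both. Run the experiment as designed. If both comparisons are significant, you are justified in writing that lotilaner inhibits Drosophila RDL enantioselectively at 100 nM.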